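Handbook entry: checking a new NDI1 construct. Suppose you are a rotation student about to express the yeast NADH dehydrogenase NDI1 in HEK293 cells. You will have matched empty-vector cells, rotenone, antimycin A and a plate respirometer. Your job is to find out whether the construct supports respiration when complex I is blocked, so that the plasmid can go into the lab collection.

Most people would first measure oxygen consumption, and that is right. Matrix imaging matters when a rescue is taken to mean normal redox signaling, since NDI1 turns the hypoxic fall in matrix reactive oxygen species into a rise in mouse glomus cells. Your question concerns only electron flow.

1. Record baseline respiration per cell, so the cultures are comparable.
2. Add rotenone to both, to block complex I.
3. Add antimycin A, to find the nonmitochondrial rate for subtraction.
4. Accept the construct if its rotenone-resistant respiration clearly exceeds the empty vector's.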